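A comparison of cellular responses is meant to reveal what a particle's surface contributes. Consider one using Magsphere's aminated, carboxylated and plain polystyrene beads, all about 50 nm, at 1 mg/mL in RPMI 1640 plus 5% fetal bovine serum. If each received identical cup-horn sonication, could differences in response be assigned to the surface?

Identical sonication is supposed to equalize dispersion, but here it aggregates the aminated beads and leaves the others mostly single. Cells encounter both a surface and an object size, so the measured difference combines two influences. Isolating the surface requires matching the dispersion. Vortexing leaves these aminated beads mostly single in this medium, although aggregates still develop over 24 hours at 37°C. The match is therefore closest when they are fresh. It follows that you should only vortex the aminated beads, dose immediately, and allow for aggregation in late responses.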